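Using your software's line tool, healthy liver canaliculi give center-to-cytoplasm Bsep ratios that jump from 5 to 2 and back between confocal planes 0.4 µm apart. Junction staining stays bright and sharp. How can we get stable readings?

Measure Bsep at the two junction peaks and leave out the center. A canaliculus is only about 1 µm across, so a 0.4 µm step probably moves your center point between Bsep-rich microvilli and open lumen. Two equally bright junction peaks locate membrane within the focal plane. Sharp, steady junctions also argue against a general imaging fault.

1. Check the cause by plotting the center and cytoplasm values separately through z and viewing an orthogonal slice. If the center dips where the profile splits into two peaks, you're passing through the lumen. If the cytoplasm jumps instead, the problem is a dim, noisy denominator or stray vesicles, so use a patch of several square micrometers.

2. Draw perpendicular lines 8 µm long and 0.3 µm wide across straight, unbranched canaliculi, using several parallel lines if width isn't adjustable. Choose planes on the junction channel alone. Require peaks about 0.8 to 2.5 µm apart, heights within 15%, a valley below 20% of the lower peak, and flat tails. Avoid maximum projections, which favor noise.

3. Sum Bsep over both sides in three zones: a 0.5 µm window on each junction peak (M), the next 0.5 µm outward (N), and a 1 µm window deeper in the cytoplasm (F), clear of nuclei. Subtract background and check that the signal isn't saturated.

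4. Calculate M/(N + F), which falls with internalization.

5. Average the best 20 to 30 profiles per field across several fields per liver, and treat each liver as one replicate.

To test the method, compare adjacent qualifying planes on ten canaliculi. Agreement within roughly 10 to 15% is a reasonable target. Check too that known retrieval lowers the ratio. If readings still swing or the peaks aren't resolved, average a fixed number of planes covering the full canalicular depth, usually five to seven, and measure across both walls. Alternatively, export the stacks to Fiji and measure within a 3D canalicular mask guided by the junctions. The new ratios will be lower than your best center values, so reanalyze all groups the same way.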